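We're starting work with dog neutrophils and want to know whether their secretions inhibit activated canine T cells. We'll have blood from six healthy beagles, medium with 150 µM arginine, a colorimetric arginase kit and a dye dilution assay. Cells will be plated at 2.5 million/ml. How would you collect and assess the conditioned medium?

You want one verdict on a mixture whose composition changes as it sits. Released signals can act immediately, but nutrient depletion builds gradually, so where they conflict, the collection time can choose your answer for you.

If dog cells release both a stimulant and arginase, an overnight harvest could hide their ability to suppress, and the kit would not warn you.

Human neutrophils behave that way. Their small stimulatory factor emerges in minutes, and day-old medium can enhance division despite high arginase activity. Suppression needs about 48 to 72 hours of conditioning. I can only suspect the same in dogs, so harvest at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA throughout. Measure arginine and include activated medium and inhibitor-only controls. A similar system should show early enhancement, followed by suppression that the inhibitor prevents.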